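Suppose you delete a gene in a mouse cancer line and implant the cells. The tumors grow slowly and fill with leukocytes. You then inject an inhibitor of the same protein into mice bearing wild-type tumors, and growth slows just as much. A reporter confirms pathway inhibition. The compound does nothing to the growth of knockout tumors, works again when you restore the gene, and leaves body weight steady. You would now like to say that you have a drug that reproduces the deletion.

Before you say so, ask which cells each intervention touched. The deletion touched only cancer cells, but the drug also reaches leukocytes and their precursors, and none of your drug controls examined immunity.

Acriflavine can pass all those controls as an Ago2 inhibitor in lung tumors, yet roughly halve their leukocytes and work without T and B cells. Deleting Ago2 roughly triples leukocytes and needs adaptive immunity.

So list your compound's other activities, especially harm to dividing cells. Then run both interventions, with their controls, in immunocompetent and Rag2-deficient mice. Divide mean intervention volume by mean control volume, and test the intervention-by-host interaction on log volumes. A ratio that rises toward 1 in deficient hosts means adaptive immunity is required.

Count CD45+ cells per milligram around day five, before tumor sizes diverge much, and again later. If counts fall, examine blood, spleen and treated knockout tumors.

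Accept the drug only if both immune dependence and direction of infiltration match. This reversal rests on narrow evidence, and laboratories differ, so test your own model.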